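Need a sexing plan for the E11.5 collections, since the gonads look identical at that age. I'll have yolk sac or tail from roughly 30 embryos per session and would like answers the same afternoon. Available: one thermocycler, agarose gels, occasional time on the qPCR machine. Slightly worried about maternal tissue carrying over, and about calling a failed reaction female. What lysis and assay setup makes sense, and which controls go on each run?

I'd use HotSHOT lysis and a single PCR that amplifies both X and Y, such as Rbm31x/y. Males give two bands and females one, so a blank lane means failure. Allow about three hours.

1. Take a tail tip, which carries less maternal tissue than yolk sac. Rinse it in fresh PBS and clean your forceps between embryos.
2. Heat in 50 µl of 25 mM NaOH, 0.2 mM EDTA at 95°C for 20 minutes, then add 50 µl of 40 mM Tris-HCl, pH 5.
3. Run 1 to 2 µl for 30 to 35 cycles and resolve on 2% agarose.
4. Include known male, known female, lysis blank and water controls, plus 1:10 male:female DNA to show that Y survives maternal carryover.

Repeat blank or ambiguous samples at 1:5 dilution. qPCR with melt analysis is only worthwhile if gels become your bottleneck.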